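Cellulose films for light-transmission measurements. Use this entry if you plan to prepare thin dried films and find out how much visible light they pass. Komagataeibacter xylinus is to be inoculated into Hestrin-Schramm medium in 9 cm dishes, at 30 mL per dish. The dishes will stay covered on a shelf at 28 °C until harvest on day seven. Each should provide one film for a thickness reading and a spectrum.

Ordinary static culture is right for this job. Stacks of unbonded sheets arise when medium is added day after day over a floating pellicle and submerges it. Anyone feeding in that way to obtain a thick slab should fix 1 mm stainless steel mesh at the original liquid level. These dishes receive nothing after inoculation, so no feed ever covers the pellicle and no mesh is called for.

1. Dispense 30 mL of inoculated medium into each sterile dish from one well-mixed batch. Equal volumes and a shared inoculum help to make the films comparable.
2. Put on the lids without sealing them airtight, because the bacteria need oxygen to make cellulose.
3. Set the dishes on a level shelf at 28 °C and leave them alone. A quiet surface allows an even pellicle to develop.
4. Harvest on day seven by lifting each pellicle with blunt forceps. An unfed culture stops thickening within about a week, so waiting longer gains little.
5. Wash the pellicles in dilute sodium hydroxide, wearing gloves and eye protection, and rinse with water until neutral. Leftover cells and coloured medium would otherwise affect the spectrum.
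6. Dry them flat, under identical conditions, to constant mass. Wrinkles scatter light and make thickness readings less reliable.
7. Measure each film's thickness at several points, since transmission depends on how much material lies in the beam.
8. Record a baseline with the holder empty, then mount the film square to the beam and take its spectrum. Consistent mounting keeps differences in geometry out of the comparison.
9. Describe the films as coming from unfed culture. Once dried, this cellulose is denser than fed, mesh-grown material and weaker in tension, so the growth method belongs in the record.

For these films, use plain dishes and harvest after the week as planned.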